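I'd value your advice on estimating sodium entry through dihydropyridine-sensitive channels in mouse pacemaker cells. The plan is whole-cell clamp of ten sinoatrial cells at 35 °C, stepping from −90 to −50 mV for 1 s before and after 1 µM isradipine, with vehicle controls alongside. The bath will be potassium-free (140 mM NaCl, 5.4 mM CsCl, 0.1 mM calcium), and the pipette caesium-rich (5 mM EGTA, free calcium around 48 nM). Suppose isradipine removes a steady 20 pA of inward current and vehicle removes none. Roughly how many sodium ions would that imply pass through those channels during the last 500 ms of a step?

Let's follow the charge from the bath to the final number. A steady 20 pA for 0.5 s is 10 pC, and each sodium ion carries 1.6 × 10⁻¹⁹ C. Once an ion crosses, we have counted it, whether it then diffuses into the pipette or stays in the cell.

Could it have entered through the sodium–calcium exchanger instead? Inward exchange needs internal calcium to export, and we are holding that near 48 nM with EGTA while supplying little from outside. Any steady exchange appears in both traces and subtracts out. To contaminate the difference, it would have to fall by several picoamps when isradipine stops calcium entry. Even if every entering calcium ion were exported, exchange would add only half as much charge as that calcium carried, and EGTA will capture most of it first. We can treat this as minor.

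Could calcium itself carry the charge? L-type channels normally favour it strongly, but at 0.1 mM and −50 mV, late in a long step, we expect little conventional calcium current. Sinoatrial cells also have a recognised sustained, dihydropyridine-sensitive current that persists in low calcium and is carried mainly by sodium. These conditions suit it, and replacing external sodium with NMDG would check the assignment.

So we divide 10⁻¹¹ C by 1.6 × 10⁻¹⁹ C and get roughly 6 × 10⁷ sodium ions per cell during the last 500 ms, or about 0.1 femtomole, taking sodium as the dominant carrier.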